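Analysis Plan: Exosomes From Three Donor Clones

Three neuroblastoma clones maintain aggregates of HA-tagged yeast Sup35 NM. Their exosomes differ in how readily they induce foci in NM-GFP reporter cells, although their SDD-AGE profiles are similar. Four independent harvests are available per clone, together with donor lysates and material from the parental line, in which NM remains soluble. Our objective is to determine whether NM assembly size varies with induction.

The primary comparison will use exosomes cross-linked before detergent exposure, because SDD-AGE loses SDS-sensitive species and can miss differences among small oligomers.

Samples in PBS will be equalized for NM, with loading verified in untreated aliquots. Each 10 µL sample will receive 5 µL of fresh 0.015% glutaraldehyde (0.005% final). After 15 minutes at 37°C, we will add 1 µL of 1 M Tris-HCl, pH 8, denature, separate on 4–12% Bis-Tris gels, and immunoblot entire lanes for HA.

The outcomes for each harvest will be the fractions of lane signal in monomer, discrete oligomers, and larger multimers. Band mass divided by apparent monomer mass will estimate subunit number.

Parental exosomes will define the background, since soluble cargo can smear after cross-linking inside vesicles. Smearing alone will not be scored as aggregation. Treated parental lysate must remain monomeric, and aliquots sonicated before fixation will test for confinement effects.

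Sizes will be interpreted comparatively, because incomplete cross-linking understates them. We will also count particles and report any relationship with induction as an association.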